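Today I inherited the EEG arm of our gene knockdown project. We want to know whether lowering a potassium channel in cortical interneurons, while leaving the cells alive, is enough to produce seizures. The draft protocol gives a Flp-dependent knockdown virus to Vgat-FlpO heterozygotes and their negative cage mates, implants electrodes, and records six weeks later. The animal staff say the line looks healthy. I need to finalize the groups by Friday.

What would these carriers do with the channel untouched? Injected, implanted Vgat-FlpO heterozygotes can have spontaneous seizures with no further manipulation, and routine handling may reveal nothing beforehand. I should be prepared for half or more to seize. That background can pass for the late effect of killing interneurons, so it could also pass for a knockdown effect. It is poorly established across colonies, and negative cage mates cannot tell me whether ours has it.

My priority is therefore to randomize carrier littermates between knockdown and a nontargeting virus, with matching surgery. I will report noncarriers separately.

I also want an inducible construct, with both groups receiving the inducer. Then I can let the mice recover for two weeks, collect a week or more of continuous video-EEG, and keep recording through induction and at least four weeks of knockdown.

Week by week, I will take the knockdown group's mean change in seizure frequency and subtract the controls' mean change, watching for drift in the controls. If seizures precede induction, the most I can report is aggravation.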